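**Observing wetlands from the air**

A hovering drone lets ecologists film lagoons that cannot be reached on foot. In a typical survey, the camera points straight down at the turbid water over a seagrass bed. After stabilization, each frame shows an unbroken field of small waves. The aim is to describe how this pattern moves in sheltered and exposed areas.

Follow the pattern with Kanade-Lucas-Tomasi tracking, using a greatly enlarged window, about 129 × 129 pixels, and one pyramid level. Small windows promise local detail, but waves look alike and change shape, so even default settings can produce large false jumps. A broad window pools many waves, while one level confines the search. Allow about 8 pixels of forward-backward error, since strict limits can reject most trajectories. These are informally tuned starting values for 512 × 512 video at 60 Hz, so check them by overlaying tracks on your own footage.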